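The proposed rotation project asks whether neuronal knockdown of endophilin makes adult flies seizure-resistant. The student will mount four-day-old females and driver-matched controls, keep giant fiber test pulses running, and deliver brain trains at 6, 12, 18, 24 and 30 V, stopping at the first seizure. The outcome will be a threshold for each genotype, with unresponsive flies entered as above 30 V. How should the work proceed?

Change the design before entering any fly as above 30 V. A fly can finish an ascending series without seizing and still not have a high threshold. When another endocytic protein, AP-2µ, is knocked down in neurons, most flies seize on a ladder from 20 to 30 V but few on one from 5 to 30 V. That probably reflects the schedule, although the cause is unproven, and the extra trains come bundled with extra mounting time and monitoring.

Some genotypes show almost no gap, so the endophilin line needs its own check. Testing only the driver control won't do.

Randomly allocate females of each genotype to 5, 10, 15, 20, 25 and 30 V or to 20, 25 and 30 V. Rest them five minutes between trains and mix all four groups within sessions. Make the fraction seizing by 30 V the main outcome, and list first-seizure voltages separately for low-start responders alone. If the short ladder yields more seizures, drop the "above 30 V" entries and write up the phenotype as dependent on the schedule.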